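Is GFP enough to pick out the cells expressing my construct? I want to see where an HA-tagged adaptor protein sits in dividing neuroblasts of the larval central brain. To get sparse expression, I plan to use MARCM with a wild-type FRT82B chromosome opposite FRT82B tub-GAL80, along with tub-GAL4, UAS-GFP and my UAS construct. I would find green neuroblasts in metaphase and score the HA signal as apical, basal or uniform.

Yes, GFP is enough for that purpose.

There is a known trap in this tissue: neuroblasts can cease expressing tub-GAL80 while still carrying it, which gives green lineages that never recombined. It matters when someone takes green to mean homozygous mutant, since a heterozygous lineage can then be reported as a mutant with no defect.

Your FRT arm is wild type, and all you ask of GFP is to show where GAL4 is active. It does that however GAL80 went away. Whether a neuroblast lost the transgene by recombination or just stopped expressing it, the freed GAL4 drives both UAS-GFP and your adaptor. Either kind of cell is a valid place to look at localization, and your HA stain shows the protein directly.

You therefore have no reason to rebuild the stock with extra GAL80 or to genotype the lineages. Adjust the heat shock to give conveniently spaced cells, co-stain with a polarity marker such as aPKC to orient them, and score every green metaphase neuroblast you can image clearly.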